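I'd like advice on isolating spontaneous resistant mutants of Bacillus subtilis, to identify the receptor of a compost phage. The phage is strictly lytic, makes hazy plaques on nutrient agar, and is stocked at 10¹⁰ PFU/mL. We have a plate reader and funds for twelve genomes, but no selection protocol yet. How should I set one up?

Hazy plaques usually raise fears of lysogeny, but a strictly lytic phage won't give you lysogens. What concerns me is that you will recognise mutants by survival, when ordinary cells may be surviving too. Growth conditions can leave a receptor scarce or covered, sparing cells that have no mutation at all. If that explains your haze, you could spend all twelve genomes on the parent.

I can only suspect this in Bacillus. With LUZ24-like phages on Pseudomonas aeruginosa PAO1, acetate minimal medium can yield receptor mutants where LB fails, probably because LB leaves growing cells with far less surface receptor. Not every lab finds this, and your best medium could be a rich one.

So begin by finding conditions in which your phage clears the parent. Try nutrient broth and two defined media, each with 10⁵ CFU/mL, with and without phage at an MOI of 1. Record optical density for 24 hours and divide each infected curve's area by its control's. Choose a medium with a low ratio and visible clearing. Select in independent wells of it, and keep to it for precultures, three successive streaks and confirmation of resistance before you sequence.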